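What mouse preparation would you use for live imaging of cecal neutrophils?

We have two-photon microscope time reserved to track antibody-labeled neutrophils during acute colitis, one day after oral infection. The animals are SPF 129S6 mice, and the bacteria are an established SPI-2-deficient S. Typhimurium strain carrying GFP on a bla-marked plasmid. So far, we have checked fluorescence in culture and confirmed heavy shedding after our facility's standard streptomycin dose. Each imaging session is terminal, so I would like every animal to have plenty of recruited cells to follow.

Best answer: Prepare the mice with ampicillin in place of streptomycin. Your movies depend on colitis being under way at one day, and heavy shedding does not establish that. In streptomycin-treated SPF mice, a SPI-2 mutant may provoke very little early inflammation despite working SPI-1. You could end up filming a bright green lumen beside a quiet mucosa.

Both antibiotics thin the microbiota to a similar degree, but different organisms survive. Ampicillin gives more dependable early disease, with fecal lipocalin-2 on the order of 100-fold higher. The exact trigger is unknown.

With the change covered by your animal protocol, proceed as follows.

1. Verify that your reporter stock grows on ampicillin. Its bla marker should ensure this, but leftover drug in the gut could suppress bacteria that have lost the plasmid.
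2. Two days before imaging, give a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water per mouse.
3. Collect feces just before infection. Lipocalin-2 should be low or undetectable.
4. Infect by mouth with 5 × 10^7 CFU, 24 hours after the antibiotic.
5. One day later, look for about 10^9 CFU/g feces together with lipocalin-2 comfortably over the 200 ng/g inflammation threshold. Fix some cecum for histological confirmation.

Run this as a pilot before using your microscope slots, and use the actual GFP strain, because plasmids can alter virulence. The advantage applies to both 129S6 and C57BL/6 mice, but support for it is narrow and its size may differ in your facility. If counts are high and inflammation is low, question the pretreatment before concluding anything about neutrophil recruitment.

Finally, keep one regimen for all imaging groups, and use littermates if you later compare genotypes. Do not pool recordings from mice prepared with different antibiotics.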